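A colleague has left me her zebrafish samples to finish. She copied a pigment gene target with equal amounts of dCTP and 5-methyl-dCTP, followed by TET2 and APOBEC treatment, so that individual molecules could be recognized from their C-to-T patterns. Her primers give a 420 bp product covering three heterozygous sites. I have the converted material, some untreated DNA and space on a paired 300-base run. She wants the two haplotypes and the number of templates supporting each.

This chemistry makes me pause over the nucleotide mix. When TET2/APOBEC-converted templates are around 10 kb, PCR with standard dNTPs can fail, and including 5-methyl-dCTP in the amplification can rescue it. Her product is only 420 bp, though. Converted DNA of that size is routinely amplified with ordinary nucleotides, and no need for the additive has been shown for short libraries. I'll do the usual PCR.

1. I'll pick a polymerase intended for deaminated DNA, since the starting strands contain uracil whatever their length. I'll also confirm that her primers bind sites that are protected or convert in a known way.
2. I'll make up 50 µl containing the sample, enzyme, 1× buffer, about 2 mM magnesium, both primers at 0.3 µM, and all four standard dNTPs at 200 µM each. A water blank will reveal contamination.
3. Subject to the enzyme's instructions, I'll denature for two minutes at 94 °C, then cycle with 15 seconds at 94 °C, 30 seconds of annealing and one minute at 68 °C.
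4. I'll look at aliquots between 15 and 30 cycles and keep the lowest number that gives a clean, usable 420 bp band. If it is weak, I'll examine input amount, primer design and annealing temperature.
5. After cleanup and indexing, the product goes on the sequencer together with an amplicon from the untreated DNA. The paired reads will overlap, so merging them gives me all three sites on one sequence.
6. I'll make sure that approximately 40–60% of cytosines have converted, then group reads by pattern, allowing for sequencing errors so that I don't inflate the count. The untreated reads will tell me which differences belong to the fish.
7. I'll drop apparent chimeras and build each haplotype from no fewer than ten distinct templates.

Then I can send her the two consensus sequences with their template counts.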